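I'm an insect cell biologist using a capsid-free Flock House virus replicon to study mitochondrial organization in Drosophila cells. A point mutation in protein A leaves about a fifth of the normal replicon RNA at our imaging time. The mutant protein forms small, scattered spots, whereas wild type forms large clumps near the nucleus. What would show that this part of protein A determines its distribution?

Most people would first express protein A from a plasmid without a replicating template. That is informative, but it may not reproduce the distribution during replication, so either answer needs confirming in replicon cells.

The decisive step is to find other mutants, preferably two in functionally separate regions, that also retain about a fifth of normal replication. For each construct, divide replicon RNA at imaging by an early input measurement, then by wild type's ratio. Check by blotting that protein A falls comparably.

Image them alongside your mutant, wild type and a polymerase-dead control at similar cell density, with a mitochondrial stain. In randomly selected positive cells, count spots and separately measure their shortest distances to the nuclear rim. Compare cell summaries across independent transfections.

If the other weak replicons also give scattered spots, you have not shown a specific role. If they still form clumps, reduced replication cannot be the whole explanation. The supporting evidence is from hepatitis C and differs among labs, so test whether both controls agree in your fly cells.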